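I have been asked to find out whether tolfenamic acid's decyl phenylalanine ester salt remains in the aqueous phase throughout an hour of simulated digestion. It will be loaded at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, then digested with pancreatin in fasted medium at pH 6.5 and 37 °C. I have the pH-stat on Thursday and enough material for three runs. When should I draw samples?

Start and finish alone would fool me. In this mixture the salt moves into dense oil and some precipitate within minutes of adding enzyme, yet most is aqueous again by an hour. Both readings could be high with a deep trough between them.

I need to inhibit lipase immediately in each aliquot, spin them all identically, avoid the oil just above the pellet and correct for dilution. An early value clearly below both ends means the endpoint misses a trough. On Thursday, every run gets sampled just before enzyme and at 5, 15 and 60 minutes.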